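Dear student,

Anyone assembling a bacterial genome would naturally assume that a nearly full-length draft contains nearly every transfer RNA gene. Yet with short unpaired reads, about half can be missing. Many sit in repeats longer than a read, which drop out whole, however deeply you sequence. When a procedure loses things because of their own structure, you need a different procedure to see them.

I thought of this on reading your proposal.

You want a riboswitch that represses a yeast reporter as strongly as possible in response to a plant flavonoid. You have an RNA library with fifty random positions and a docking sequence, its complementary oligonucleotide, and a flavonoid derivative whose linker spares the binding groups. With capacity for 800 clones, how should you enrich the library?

The tempting choice is Capture-SELEX, which efficiently enriches RNAs that let go of the oligonucleotide when ligand arrives. But they must hold on first. That requirement is your assembler, and aptamers that tuck the docking sequence into their own fold are your repeated genes. They wash away, and can take the strongest regulator with them. You might then spend months improving a runner-up.

A genome scientist can list likely losses from a reference. You have no such list, so divide the library. Give half about seven capture rounds. Give the rest about ten rounds on flavonoid-coupled resin, eluting with roughly 500 µM free ligand and archiving every round. Start with 100 clones per pool, and once capture hits repeat, move your effort to late column pools. I can't promise a winner there, as the evidence is thin, but search them for individual outliers even if the typical clone does nothing.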